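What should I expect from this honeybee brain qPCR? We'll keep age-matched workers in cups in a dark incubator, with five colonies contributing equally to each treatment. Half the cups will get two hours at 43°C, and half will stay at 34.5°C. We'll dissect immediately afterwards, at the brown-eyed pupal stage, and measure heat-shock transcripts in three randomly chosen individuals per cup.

People will ask about genetic differences, but your colonies are equally represented. A subtler issue with age matching is that contemporaries can adopt different social roles, whose uneven sampling then masquerades as a response. Caged adult workers turn nurse-like or forager-like within eight days of emergence, which is why their brains are best chosen after cuticular hydrocarbon profiling.

That divergence needs adult life, though, and yours are pupae. None has begun either role, so there is no such mixture to become unbalanced.

Expect inducible heat-shock transcripts to be higher in the heated group. Sample randomly as planned, use reference genes that are stable under heat, and treat cups as your replicates.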